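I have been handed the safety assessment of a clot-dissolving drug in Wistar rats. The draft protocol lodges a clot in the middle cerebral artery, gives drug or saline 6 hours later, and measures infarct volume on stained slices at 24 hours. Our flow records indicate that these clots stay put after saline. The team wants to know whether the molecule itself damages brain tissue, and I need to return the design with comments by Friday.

A quick comparison would blame the molecule for any extra infarction, when late reflow alone might cause it. Only my treated rats are likely to reopen, and the blocked saline animals do not mark the maximum possible damage.

In spontaneously hypertensive rats, mechanical reopening at 6 hours can leave one-day infarcts about 50 percent above permanent occlusion, despite no excess at 2 to 4 hours. Reassuring early time points would therefore settle nothing. Results across laboratories are mixed, and my strain and method differ, so I must measure whether and when this happens here.

I will add a mechanical occlusion experiment with three arms: permanent with saline, 6-hour release with saline, and 6-hour release with drug. Released saline minus permanent estimates the harm from reflow. Released drug minus released saline estimates the molecule's own effect.

I will verify reopening, match anesthesia and feeding, and check glucose before release. At 24 hours after onset, I will total (contralateral area − surviving ipsilateral area) × slice thickness and record swelling separately. Claims about lasting damage would need a later endpoint.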